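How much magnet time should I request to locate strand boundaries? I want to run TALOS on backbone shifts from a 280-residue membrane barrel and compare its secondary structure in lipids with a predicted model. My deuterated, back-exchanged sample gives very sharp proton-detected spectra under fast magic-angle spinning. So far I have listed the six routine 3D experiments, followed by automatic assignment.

Best answer: Those experiments produce carbon shifts tagged only by an amide peak. With 280 residues, tags overlap, and automation may give TALOS merely a quarter of your chain. Include one extra pair in your request: 4D (H)COCANH plus (H)(CO)CACONH if signal allows, or 3D (H)N(CA)(CO)NH plus (H)N(CO)(CA)NH to link nitrogens directly. Short test acquisitions will tell you the hours needed. Either pair may get you about halfway, with small returns afterward. This is not widely tested, so compare assignments from subsets of your spectra, then check and extend them by hand before calling boundaries.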